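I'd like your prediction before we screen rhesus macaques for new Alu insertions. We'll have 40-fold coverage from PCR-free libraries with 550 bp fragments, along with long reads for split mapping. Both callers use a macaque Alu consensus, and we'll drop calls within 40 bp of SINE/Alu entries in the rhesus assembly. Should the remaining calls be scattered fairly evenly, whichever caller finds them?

Amplification chimeras are the usual fear, but your PCR-free preparation takes care of those. What catches my eye is that the excluded territory may be smaller than the territory able to generate a signal. When that happens, false hits pile up just outside the boundary, and at similar sequences nobody listed.

Judging from human data, I'd expect two sorts of cluster. Pair-only calls should crowd the flanks of reference Alus, because ordinary fragments of extreme length look discordant. A much smaller group should sit at 7SL RNA genes and pseudogenes, which share ancestry with Alu but are annotated as srpRNA. You could mistake either for insertion hotspots.

Confirm this in macaques by plotting candidate density against distance to the nearest Alu and 7SL, one caller at a time. Start with a 200 bp exclusion on both sides of 7SLRNA annotations for all evidence. Give reference Alus a pad of one fragment length, taken from the upper end of your measured distribution, for pair-only calls. Long, uniquely anchored split reads shouldn't need it. Adjust the widths until the peaks flatten, counting any known true insertions lost.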